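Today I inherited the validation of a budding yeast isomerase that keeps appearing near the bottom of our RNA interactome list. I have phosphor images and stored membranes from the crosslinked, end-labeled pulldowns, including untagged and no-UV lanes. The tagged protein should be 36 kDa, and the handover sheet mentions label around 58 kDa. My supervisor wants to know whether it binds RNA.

Before I blame another protein, I should ask whether a little isomerase runs at 58 kDa. I'll probe those membranes for the tag, expose generously and align all bands, checking the controls. Each match gets its own ratio of net radioactivity to unsaturated tag signal, since pooling would bury a rare binder.

Finding it without UV wouldn't prove it predates lysis. I need lysate incubations and inhibitor comparisons to rule out clipping before writing "subpopulation", especially for anything below 36 kDa. Nor can I write off a blank main band, whose RNA might just resist labeling.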